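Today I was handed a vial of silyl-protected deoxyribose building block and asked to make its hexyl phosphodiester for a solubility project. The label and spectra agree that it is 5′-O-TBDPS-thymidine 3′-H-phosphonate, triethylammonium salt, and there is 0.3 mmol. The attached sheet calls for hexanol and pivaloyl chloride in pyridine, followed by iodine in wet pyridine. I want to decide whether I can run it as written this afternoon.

I should think about whether the solvent can attack this substrate. Pyridine causes trouble when the H-phosphonate sits on the anomeric position of a reactive sugar. Activation then creates a good leaving group at a carbon that substitutes easily, and an N-glycosyl pyridinium salt can form. That would send me to 2,6-lutidine for both stages, with a coupling lasting about a day.

My phosphorus is on the 3′ oxygen, however. The anomeric carbon carries thymine, so there is no anomeric phosphorus group to displace. The silyl ether and the deoxy sugar do not change that, and switching solvent would only slow me down.

I will follow the sheet. I will dry the salt by co-evaporation with pyridine, redissolve it in dry pyridine with the hexanol and add about three equivalents of pivaloyl chloride. Coupling should take minutes, which I will confirm by ³¹P NMR. Then I will oxidise with iodine in pyridine/water, quench with thiosulfate, extract and purify as usual. The reaction fits comfortably into the afternoon.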